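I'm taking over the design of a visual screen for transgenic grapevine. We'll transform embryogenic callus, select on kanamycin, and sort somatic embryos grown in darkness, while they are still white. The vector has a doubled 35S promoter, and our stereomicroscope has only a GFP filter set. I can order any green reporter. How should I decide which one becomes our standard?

Chlorophyll is the usual objection to green reporters in plants, but our embryos will be sorted before they turn green.

I'm more concerned that the cells will change character between receiving the marker and being judged by it. Variants of one colour are easily treated as equivalent, yet agreement in one developmental state doesn't ensure agreement in the next.

If I pick a winner from callus or an infiltrated leaf, I may overestimate its brightness in embryos. We would then discard real transformants in every future run, and perhaps replace a promoter that was working.

I know that cotton has this problem. With vector and doubled 35S held constant, G3GFP, sfGFP and Clover all light up callus, but by four months G3GFP embryos are pale and the others are still strong. That points to the variant, though how it happens is unknown. For grapevine it is only a suspicion, since G3GFP is useful in some other crops.

I'll order sfGFP and Clover as the best starting bets, put them in the same backbone, and take several independent lines of each through regeneration. Any other candidate must run beside them. I'll image callus, embryos of matching stage and young organs with one set of settings, subtracting the signal from equivalent empty-vector tissue. Dim samples will get PCR and a western blot. A protein that slips relative to its neighbour across lines will be dropped, whereas fading of both will send me to the promoter or tissue. Our standard will be whichever stays reliably bright in the grapevine embryos themselves.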